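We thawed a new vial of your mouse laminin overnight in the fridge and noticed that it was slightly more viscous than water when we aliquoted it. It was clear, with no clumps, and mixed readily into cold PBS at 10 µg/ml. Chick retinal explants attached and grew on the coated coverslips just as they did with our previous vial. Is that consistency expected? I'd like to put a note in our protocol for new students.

Yes, that's expected. Laminin is a very large protein, so the stock can be slightly more viscous than water. A clear solution that mixes readily and supports normal explant growth gives you no reason for concern, and you can keep using the vial.

Here is a note for your protocol:

1. Thaw laminin slowly at 2 to 8°C, usually overnight. Avoid warming it in your hand or a water bath, since it can gel.
2. Expect a clear, sometimes slightly viscous solution. Pipette slowly for accurate volumes, and mix gently without vortexing.
3. Keep the stock on ice while making single-use aliquots in chilled, sterile polypropylene tubes. Store them at the temperature on the datasheet, and avoid refreezing.
4. Check the concentration on each new vial, since it can vary between lots, then dilute to 10 µg/ml in cold PBS just before use.
5. Cover the coverslips completely and coat for our usual time (typically one to two hours at 37°C, or overnight at 4°C). Do not let them dry before plating, as this reduces activity.
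6. Record the lot number and thaw date. Use a fresh aliquot if you see persistent clumps, cloudiness or gel that will not disperse.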